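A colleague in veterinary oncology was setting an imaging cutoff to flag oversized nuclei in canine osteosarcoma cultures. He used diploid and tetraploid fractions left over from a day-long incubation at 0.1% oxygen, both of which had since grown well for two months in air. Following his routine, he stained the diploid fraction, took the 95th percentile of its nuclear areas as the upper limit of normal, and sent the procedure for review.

The cells defining normal were severely hypoxic before they were sorted. Collecting them as diploids did not undo that history. Such cells can develop tetraploid-sized nuclei over later passages in air, so this cutoff may be high enough to miss the very nuclei it should flag.

He should rebuild it from diploids sorted from a never-hypoxic culture and passaged equally often, or from unexposed parental cells if those are unavailable. He should then plot log2(area / reference median) on shared bins and report how much of each fraction exceeds the new reference's 95th percentile.

The drift has been described in only one human sarcoma line, so it needs testing in dog cells. He can repeat the sort with exposed and unexposed cultures, check purity, and measure every fraction immediately, every few passages, and at the passage used for calibration. Rising areas in exposed diploids beside a steady reference would reveal it. DNA cytometry should accompany the images, because size alone does not establish ploidy.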